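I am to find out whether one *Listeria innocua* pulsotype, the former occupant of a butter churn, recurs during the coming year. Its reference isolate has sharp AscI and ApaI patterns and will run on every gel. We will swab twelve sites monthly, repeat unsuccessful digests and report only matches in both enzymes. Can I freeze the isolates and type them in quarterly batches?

Drift between batches is the obvious worry, but the reference on every gel covers that.

Demanding two results interests me more, because such rules can silently reject an unusual class of real cases. A depth filter in long-read sequencing can likewise discard a large deletion and make a patient look like a carrier. In *L. innocua*, entire clones can resist ApaI, so a two-profile rule can erase residents.

To mislead me, though, the rule must exclude what I am seeking. My target cuts with ApaI. Non-typeable clones may well turn up, but they are not this pulsotype, and I am not surveying the other residents.

I will batch quarterly, compare both patterns with the reference as usual, and report each match by site and sampling date.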